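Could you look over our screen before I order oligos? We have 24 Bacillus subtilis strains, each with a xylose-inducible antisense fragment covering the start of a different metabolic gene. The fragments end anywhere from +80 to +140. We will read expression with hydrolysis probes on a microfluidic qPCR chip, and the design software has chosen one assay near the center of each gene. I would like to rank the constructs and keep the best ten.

Redesign the primary assays around each fragment's endpoint before ordering. Antisense can remove the signal at its binding site while the rest of the message lingers, so central assays could make you discard good constructs. An assay contained within the fragment is no better, as it also reads antisense and plasmid, even with a probe.

1. Give every gene one primer well inside the covered sequence and one entirely beyond it. For a fragment ending at +100, use roughly +10 to +30 and +160 to +200, with the probe between them. Adjust the outer primer for each endpoint. Only templates continuous between the two sites will amplify exponentially.
2. Use spare chip positions for a downstream assay, around +250 to +370, and for every later gene in each operon.
3. Include an assay for each antisense, running from transcribed vector sequence into the insert.
4. Collect cultures with and without xylose at an early and a late time, because repression may weaken. Digest the DNA and make one random-primed cDNA per sample.
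5. Subtract reference Ct from target Ct, then subtract the uninduced difference from the induced difference to get ΔΔCt. The fraction left is 2^(−ΔΔCt). Rank on the boundary assay and list the others separately.
6. Check that boundary assays stay negative on chromosome-free plasmid and do not respond to xylose in an empty-vector strain.
7. Combine equal amounts of induced and uninduced RNA before making cDNA. The signal should lie halfway between them in linear units. A lower value suggests that antisense is inhibiting the assay and flattering the construct.

A fall at the boundary only is a local effect. Flag strains whose later genes also fall, since those genes may influence the phenotype. Where antisense appears but nothing falls, test protein or activity before rejecting the strain.

Support for local depletion is narrow, and other groups' experience varies. Comparing your boundary and downstream assays will show which genes it applies to.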